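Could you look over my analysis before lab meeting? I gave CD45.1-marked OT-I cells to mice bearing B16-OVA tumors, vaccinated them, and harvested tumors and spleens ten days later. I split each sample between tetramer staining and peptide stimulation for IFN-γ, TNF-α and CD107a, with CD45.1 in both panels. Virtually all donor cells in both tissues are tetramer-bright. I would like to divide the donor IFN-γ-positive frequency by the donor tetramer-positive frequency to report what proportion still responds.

Your calculation is appropriate. That division becomes misleading when tetramer misses cells that peptide can still activate, as can happen in tumors with recently primed, self-reactive cells of low receptor density or affinity. Your cells carry a high-affinity receptor for a foreign antigen, and CD45.1 independently shows that tetramer finds essentially all of them. Your denominator is sound, so go ahead as follows.

1. Gate live donor cells consistently in both aliquots, keeping those that lowered CD3 or CD8 during stimulation.
2. Express donor IFN-γ-positive and donor tetramer-positive cells as percentages of all CD8+ cells, and subtract each assay's background.
3. Divide the first by the second and multiply by 100. The answer should agree with the IFN-γ-positive percentage read directly within the stimulated CD45.1 gate.
4. Compare tumor with spleen within each mouse.

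Label the result as the percentage of donor cells producing IFN-γ at your peptide dose. Show IFN-γ intensity, TNF-α and CD107a alongside it to describe how strongly those cells respond.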